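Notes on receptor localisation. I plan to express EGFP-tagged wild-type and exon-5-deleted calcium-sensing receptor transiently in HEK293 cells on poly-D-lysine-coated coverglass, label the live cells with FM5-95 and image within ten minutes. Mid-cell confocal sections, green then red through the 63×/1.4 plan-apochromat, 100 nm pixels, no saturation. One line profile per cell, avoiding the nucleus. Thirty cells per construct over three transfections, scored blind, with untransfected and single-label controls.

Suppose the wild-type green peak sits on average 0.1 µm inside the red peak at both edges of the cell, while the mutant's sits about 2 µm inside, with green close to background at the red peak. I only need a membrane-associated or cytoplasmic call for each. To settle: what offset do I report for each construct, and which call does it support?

FM5-95 mainly marks the plasma membrane within ten minutes, so the red peak defines the cell edge, at a resolution of roughly 0.2–0.25 µm. Could colour misregistration account for the offsets? A plan-apochromat typically leaves roughly 0.1 µm or less, far too little to produce 2 µm. A sideways shift would also move green inward at one edge and outward at the other, and both constructs share the optics. The calls are unaffected.

Wild type: report about 0.1 µm inward, one pixel and below the resolution limit, and call it **membrane-associated**.

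Exon-5 deletion: report about 2 µm inward, with near-background green at the membrane, and call it **cytoplasmic**.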